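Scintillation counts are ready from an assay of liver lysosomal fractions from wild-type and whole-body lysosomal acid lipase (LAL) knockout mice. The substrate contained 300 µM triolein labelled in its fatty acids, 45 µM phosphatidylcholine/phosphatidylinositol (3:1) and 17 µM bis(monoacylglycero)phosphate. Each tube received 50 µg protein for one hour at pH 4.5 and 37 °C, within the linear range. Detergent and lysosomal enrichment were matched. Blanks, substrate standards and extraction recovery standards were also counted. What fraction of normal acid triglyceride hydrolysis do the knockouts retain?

Begin with where the product comes from. Wild-type fractions release fatty acid at a rate aL + R, where L is fully stimulated LAL activity, a is the fraction of it that the emulsion supports, and R comes from other acid lipases. Knockouts release it at R′, which need not equal R. The retained fraction is therefore R′/(aL + R).

When phosphatidylcholine is the sole emulsifier, a is small, and this ratio can approach one despite the absence of LAL. Here the droplets contain phosphatidylinositol and bis(monoacylglycero)phosphate. Both are negatively charged and stimulate LAL, so the ordinary comparison of rates is appropriate. It follows from the counts in six steps.

1. Some label appears in the extract without any enzyme. Convert the counts to disintegrations per minute and subtract the blank B from each sample value C.
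2. Only part of the released fatty acid reaches the vial. If extraction recovers a fraction e, and a fraction f of that extract is counted, the total released label is (C − B)/(ef).
3. Each triolein molecule carries three fatty acids. Divide the substrate standard's disintegrations per minute per nanomole of triolein by three to obtain S. The nanomoles of fatty acid released are then (C − B)/(efS).
4. Product grows in proportion to time t and protein mass m, so the specific activity is v = (C − B)/(efStm). Use t = 1 hour and m = 0.05 mg.
5. Tubes from one liver are not independent. Average them to obtain a single value for each mouse, and then average the mice within each genotype.
6. Divide the knockout mean by the wild-type mean. Report this ratio with its confidence interval and both absolute rates, using Welch's t-test if a test of the difference is wanted.

This ratio is the fraction of acid triglyceride hydrolysis retained under these assay conditions. The existing counts are sufficient to calculate it.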